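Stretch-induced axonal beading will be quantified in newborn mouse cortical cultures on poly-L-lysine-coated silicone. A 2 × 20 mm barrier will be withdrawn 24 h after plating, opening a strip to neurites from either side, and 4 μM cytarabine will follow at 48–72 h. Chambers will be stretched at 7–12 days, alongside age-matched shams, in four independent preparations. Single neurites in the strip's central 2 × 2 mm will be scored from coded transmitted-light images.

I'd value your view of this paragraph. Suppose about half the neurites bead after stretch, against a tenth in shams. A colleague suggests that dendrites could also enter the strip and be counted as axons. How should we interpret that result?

The colleague's concern turns on how far each kind of neurite grows. At 7–12 days, cortical dendrites typically extend roughly 100–200 µm from the soma, whereas axons can run a millimetre or more. The central 2 × 2 mm spans the strip's full width, so dendrites could enter its two margins, and transmitted light would not reliably identify them. Those margins, however, make up only about 10–20% of the field, and every axon entering the strip also passes through them.

The contamination needed to mislead can be calculated. If axons stayed at the sham rate of 10% and every dendrite beaded after stretch, dendrites would have to constitute about 44% of scored neurites to give 50% overall. Even with a generous dendritic share of 20%, all beaded, the axonal rate would still be about 38%. Scoring single neurites should reduce that share further, because isolated processes are easier to find away from the crowded borders.

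Dendrites could reach deeper if neuronal cell bodies migrated into the strip or settled under a leaking barrier. However, neurons attached to poly-L-lysine generally move little, and cytarabine limits the glial expansion that might carry them inward. Stray somata would also be visible in the images, so they are unlikely to supply a large hidden population of dendrites.

The result should therefore be read as stretch-induced axonal beading, roughly fivefold above sham, in a predominantly axonal population. Dendrites might shift the percentage modestly but are very unlikely to explain the effect. The design can stand, with a sentence stating that axons were identified by their long extension into the cell-free strip. MAP2 and tau staining of a sister culture could document this, although the conclusion does not depend on it.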